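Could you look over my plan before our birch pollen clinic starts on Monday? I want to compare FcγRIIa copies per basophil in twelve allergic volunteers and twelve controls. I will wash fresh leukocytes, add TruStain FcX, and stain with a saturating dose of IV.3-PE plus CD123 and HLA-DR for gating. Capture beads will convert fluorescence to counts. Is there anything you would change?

Pre-block every measurement tube with unlabeled aglycosylated 2B6, an anti-FcγRIIb antibody. At saturation, IV.3 also binds FcγRIIb, which outnumbers FcγRIIa roughly tenfold on basophils, so even slight binding could double your count. TruStain can stay, but it will not prevent this.

Give the cells 10 µg/mL 2B6 for about 15 minutes on ice in azide buffer, then add IV.3 without washing. Findings differ between labs, so check in your own samples that 2B6 drops B-cell staining to near background while sparing monocytes. If B cells stay positive, use more.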